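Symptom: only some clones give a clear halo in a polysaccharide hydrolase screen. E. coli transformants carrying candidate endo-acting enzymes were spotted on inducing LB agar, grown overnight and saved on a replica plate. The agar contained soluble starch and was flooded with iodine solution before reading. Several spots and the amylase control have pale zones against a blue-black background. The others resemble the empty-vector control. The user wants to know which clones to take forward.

The likely explanation is that the screen is working, and that the clones with pale zones are the ones to keep.

Scoring only clear halos is a problem on unstained agar containing high-molecular-weight levan. There, partial digestion by an endo-levanase can increase cloudiness, so both turbid and clear zones are candidates and plugs are checked by thin-layer chromatography. This plate contains starch stained with iodine. Its colour comes from iodine held within sufficiently long starch chains, and cutting those chains weakens the colour. The reading does not depend on light scattering, so score it in the normal way.

1. Check the controls. A pale zone around the amylase and dark agar around the empty vector show that the substrate and stain are behaving properly.
2. Photograph the plate promptly on a light background, because the iodine colour fades on standing.
3. Mark a clone positive when it has a pale zone extending beyond anything seen around the empty vector. Record the diameters of both the zone and the growth.
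4. Record clones that match the empty vector as having no detectable activity under these conditions. Repeat any spot that failed to grow, since it has not been tested.
5. Recover the positives from the unstained replica, streak them to single colonies and repeat the starch test to confirm that the trait is retained.
6. If a ranking is needed, measure initial reducing-sugar release from starch in liquid and divide by the amount of protein. Zone size also depends on growth, enzyme release and diffusion.

As in any E. coli expression screen, a negative clone may make little enzyme or keep it inside the cells, so assay a lysate if a particular gene matters. Otherwise, proceed with the confirmed halo formers. This plate needs no extra category for cloudy zones and no chromatography of plugs.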